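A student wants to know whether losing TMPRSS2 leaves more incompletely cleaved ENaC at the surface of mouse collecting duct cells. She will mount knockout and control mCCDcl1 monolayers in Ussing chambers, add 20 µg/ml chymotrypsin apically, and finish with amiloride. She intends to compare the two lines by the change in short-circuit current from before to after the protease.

The preparation is an mCCDcl1 monolayer treated with chymotrypsin, and that settles the analysis.

Question 1: When does a before-and-after reading of protease activation mislead?

It misleads in whole-cell recordings from microdissected mouse distal tubules. There, a current that responds to 20 µg/ml trypsin usually peaks within 3–5 minutes and declines, so waiting for a plateau understates activation. Late connecting tubule and initial collecting duct currents also rise unaided. Such recordings need a fixed early reading and subtraction of time-matched mock values.

Question 2: Does this student need those measures?

She does not. With her cells, protease and dose, the simple difference in short-circuit current works for distinguishing knockout from control. Studying the same channel and gene is no reason to borrow the schedule for patched tubules.

Question 3: What should she calculate?

For each filter, she should subtract the current before chymotrypsin from the current afterward. A larger increase in the knockout points to more incompletely cleaved surface channels. She should compare those differences between the lines, as planned.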